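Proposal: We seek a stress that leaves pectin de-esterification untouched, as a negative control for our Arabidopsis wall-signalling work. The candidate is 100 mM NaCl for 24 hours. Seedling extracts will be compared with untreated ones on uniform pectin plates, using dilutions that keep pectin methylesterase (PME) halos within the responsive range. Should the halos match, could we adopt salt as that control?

Review: A saturated assay could produce a false match, but your dilutions prevent it. The weakness is that you would certify a process as unchanged in the tissue by testing its enzyme outside the tissue. Influences exerted by the enzyme's immediate neighbourhood do not travel with it. The plate replaces the wall's ions with its own, so matching halos would conceal a salt effect, and you could later call a signal independent of pectin modification when your control had modified pectin all along.

Salt is in fact unsuitable. At this dose it lowers methylesterification in seedlings, probably by stimulating resident PME, with no evident rise in extractable activity. Confirm this in your material by extracting with 500 mM KCl in place of NaCl and running each extract on gels with and without 100 mM added NaCl. Then probe wall pectin from treated and untreated seedlings with 2F4 and LM18, at 5 µg sugar per spot, and require any replacement stress to leave those signals unchanged.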